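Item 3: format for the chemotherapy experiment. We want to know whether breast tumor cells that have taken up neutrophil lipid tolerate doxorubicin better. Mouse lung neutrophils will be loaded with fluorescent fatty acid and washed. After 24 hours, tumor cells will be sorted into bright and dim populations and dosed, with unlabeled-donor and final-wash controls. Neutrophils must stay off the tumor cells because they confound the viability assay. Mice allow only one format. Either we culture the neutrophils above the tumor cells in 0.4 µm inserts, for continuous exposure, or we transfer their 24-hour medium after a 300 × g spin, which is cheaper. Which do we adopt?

Both formats keep the two cell types apart, but they differ in what can reach the tumor cells. Neutrophils will esterify much of the labeled fatty acid, and it may leave as albumin-bound fatty acid, in small vesicles, or in larger vesicles and droplet-containing particles. Nothing stated identifies the carrier. A 0.4 µm membrane passes soluble lipid and some small vesicles, but excludes larger particles and can retain smaller ones by adsorption. If those carry much of the lipid, inserts could yield few bright cells, or a bright population representing only part of the transfer. A 300 × g spin pellets cells while leaving most of these carriers in suspension.

Continuous exposure is the main attraction of inserts, but it is worth less with neutrophils, which decline substantially over a day in culture. Much of what they release should accumulate in the collected medium. Short-lived mediators may be lost, although the question concerns lipid uptake, and stored lipid is comparatively stable. With mice for only one format, preserving the range of carriers matters more.

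Medium transfer has its own risks. Leftover free label could mimic transfer, but the final-wash control addresses that, and unlabeled donors establish the fluorescence background. Nutrient depletion and soluble factors are shared by bright and dim cells from the same culture, so they are unlikely to explain a difference between them. Fragments of dying neutrophils will be included, which means the result will concern neutrophil-derived lipid without establishing active secretion. A few intact neutrophils might escape the spin, but the subsequent sort should exclude them from the viability assay by size and scatter.

Adopt the transferred 24-hour medium. Draw it off well clear of the pellet and use it fresh, without filtration or a harder spin, since either could remove the larger carriers that this format preserves.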